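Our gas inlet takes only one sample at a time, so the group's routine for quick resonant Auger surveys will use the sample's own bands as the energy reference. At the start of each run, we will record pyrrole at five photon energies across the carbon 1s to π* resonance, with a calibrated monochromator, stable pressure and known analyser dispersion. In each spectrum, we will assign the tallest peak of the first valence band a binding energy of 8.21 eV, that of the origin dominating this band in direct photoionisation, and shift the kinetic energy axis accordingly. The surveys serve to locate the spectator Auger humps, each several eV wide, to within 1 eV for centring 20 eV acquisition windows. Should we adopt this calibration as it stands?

The calibration requires a known photon energy, a known energy scale and a reference peak whose binding energy is close enough to 8.21 eV. The calibrated monochromator and known dispersion supply the first two, while stable pressure limits drift in the gas cell potentials. The third is carried over from direct photoionisation and needs examining.

On resonance, the first valence band also receives intensity from participator decay. The nuclei move during the few femtoseconds of the core-excited state, so the vibrational envelope can change with photon energy. The ionic levels stay fixed, but the tallest peak need no longer be the origin. Assigning 8.21 eV to a vibrationally excited peak would make every kinetic energy in that spectrum too high by the vibrational energy involved.

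The size of that error decides the matter. Ring vibrations carry roughly 0.1 to 0.2 eV per quantum, so a maximum displaced by one to three quanta would be wrong by about 0.1 to 0.6 eV. This would spoil a vibrational assignment or a measurement of small peak shifts, but it falls within the 1 eV tolerance. Because each spectrum is referenced separately, the errors do not accumulate over the five photon energies.

A larger error could come from choosing the wrong band, since the second lies about 1 eV deeper and may be enhanced differently. However, the rule specifies the first band, which is identified by its position at the high kinetic energy end of the valence structure, regardless of which band is stronger. The spectator humps lie several eV further down and cannot be confused with it.

Finally, a hump 6 eV wide, for example, has 7 eV to spare on each side of a centred 20 eV window. An offset of around half an eV would leave almost all of that margin intact.

The expected reference error is therefore too small to affect these surveys, and the calibration should be adopted as it stands.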